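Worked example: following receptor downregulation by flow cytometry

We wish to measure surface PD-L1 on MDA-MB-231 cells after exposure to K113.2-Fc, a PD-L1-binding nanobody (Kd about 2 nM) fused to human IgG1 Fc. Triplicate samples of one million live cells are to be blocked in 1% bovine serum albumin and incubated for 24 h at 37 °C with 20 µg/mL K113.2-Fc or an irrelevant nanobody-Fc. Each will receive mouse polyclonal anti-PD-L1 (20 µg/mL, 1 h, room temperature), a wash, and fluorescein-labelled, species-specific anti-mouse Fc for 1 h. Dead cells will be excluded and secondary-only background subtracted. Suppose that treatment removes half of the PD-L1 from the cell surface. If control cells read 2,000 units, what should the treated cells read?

With background subtracted and the staining reagents in excess, fluorescence is approximately proportional to the amount of PD-L1 on the surface. Dead cells are excluded, so the detection antibody reports surface protein only. The species-specific secondary recognises the mouse antibody and ignores the human Fc on the nanobody, so the treatment adds no signal of its own.

We should consider whether bound nanobody could hide the PD-L1 that remains. At 20 µg/mL, K113.2-Fc is roughly 250 nM, over a hundred times its Kd, so nearly every remaining molecule will be occupied. With a monoclonal detection antibody against an overlapping site, that could abolish staining. A polyclonal, however, recognises multiple sites across the two extracellular domains, while the nanobody covers one patch. Severe masking would require most of the polyclonal's binding to be concentrated around that patch, and nothing here suggests this. Some loss is possible: as a rough illustration, blocking a tenth of the binding would lower the treated reading by about 100 units, which would still read as an approximate halving.

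The irrelevant nanobody-Fc control shares the incubation and staining steps, so its reading represents the full surface level. Halving that level gives 2,000 × 0.5, and the treated cells should read about 1,000 units.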